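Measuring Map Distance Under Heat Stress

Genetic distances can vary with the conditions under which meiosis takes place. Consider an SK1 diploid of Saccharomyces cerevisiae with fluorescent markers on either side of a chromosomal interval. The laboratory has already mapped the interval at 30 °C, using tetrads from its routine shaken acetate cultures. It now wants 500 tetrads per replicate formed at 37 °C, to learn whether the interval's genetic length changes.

The comparison depends on obtaining tetrads at 37 °C, and for that the cells should be sporulated on agar. So close to its upper limit, SK1 forms very few asci in liquid, whereas most cells can sporulate on plates. A failed flask invites a cooler incubation or a brief heat pulse, but neither measures meiosis carried out wholly at 37 °C.

Grow at least three independent colonies overnight, each in 5 mL YPD at 30 °C. No acetate pregrowth is needed. Pellet gently for two minutes and resuspend in 450 µL sterile water. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Incubate plates from every colony at both 37 °C and 30 °C for ten days, harvesting earlier only if a time course supports it. The old liquid data cannot serve as the control, because method would change along with temperature.

With a bent pipette tip, scrape a quarter of each lawn into 1 mL water, taking more if necessary. Leave the asci undigested and score within three days. Count at least 200 cells twice. Sporulation efficiency is asci divided by the sum of asci and unsporulated cells. Tally four-spored asci separately, since heat can increase the share with only one or two spores. Divide 500 by the four-spored fraction of all cells to estimate how many cells to screen.

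Dissect about 24 tetrads per condition to check viability, bearing in mind that this says nothing about incomplete asci. Before calculating map distances, confirm 2:2 segregation of each marker, because a spore that has lost fluorescence can pass for a recombinant. Then compare the distances across replicates.

The advantage of plates rests on few strains, and its cause is unknown. Many other backgrounds fail at 37 °C even on agar, so try an unfamiliar strain both ways and keep the procedure that yields more tetrads.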